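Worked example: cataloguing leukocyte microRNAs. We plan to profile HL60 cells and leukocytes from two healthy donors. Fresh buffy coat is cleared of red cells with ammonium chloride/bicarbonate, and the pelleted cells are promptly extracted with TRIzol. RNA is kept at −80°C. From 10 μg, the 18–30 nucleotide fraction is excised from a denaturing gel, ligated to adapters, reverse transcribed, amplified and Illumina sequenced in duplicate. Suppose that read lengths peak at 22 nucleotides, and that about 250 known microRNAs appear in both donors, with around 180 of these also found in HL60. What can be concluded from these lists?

First ask whether the libraries really contain microRNAs, since fragments of ribosomal or messenger RNA could also pass through the gel cut. To swamp the libraries, breakdown would have to be extensive, which is unlikely with fresh cells, prompt TRIzol extraction and storage at −80°C. It would also spread reads across the 18–30 nucleotide window, whereas these peak at 22, as expected for Dicer products. Stray fragments would map to their parent transcripts and would not generate hundreds of matches to known microRNAs in both donors. Degradation is therefore not a problem here.

Next compare the lists. The overlap is 180 out of 250, or about 72%, leaving about 70 found in both donors but not detected in HL60. That is reasonable for a mixture of mature blood cells compared with one immature myeloid line, although rare species can also fall below detection.

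We conclude that healthy leukocytes from these donors express at least about 250 known microRNAs, that HL60 shares roughly seven in ten, and that the remaining 70 are candidates for lineage- or maturation-related differences.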